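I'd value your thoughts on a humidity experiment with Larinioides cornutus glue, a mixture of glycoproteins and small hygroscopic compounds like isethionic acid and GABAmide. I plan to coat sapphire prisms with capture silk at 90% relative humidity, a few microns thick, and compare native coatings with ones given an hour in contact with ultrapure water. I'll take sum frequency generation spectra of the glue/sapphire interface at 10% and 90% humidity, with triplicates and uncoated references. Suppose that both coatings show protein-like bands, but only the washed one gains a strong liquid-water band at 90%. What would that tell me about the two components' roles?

Buried-interface SFG is best established for continuous polymer films that stay attached and have an isotropic bulk. Spider glue is soft and partly soluble, so the question is whether washing leaves a comparable interface. If it exposed large areas of sapphire, water adsorbing there could produce the new band. However, the glycoproteins are adhesive and largely remain after a water wash, and persistent protein bands support continued contact. Extensive loss is unlikely, and the uncoated reference shows what bare sapphire would contribute.

Washing might also leave small compounds behind. These highly soluble molecules should diffuse out of a few microns of hydrated glue in roughly seconds to minutes, well within an hour. Any residue would make the coatings more alike, so it would not explain the contrast. Nor would traces readily account for protein amide bands.

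The result would therefore indicate that glycoproteins contact the sapphire in both coatings but cannot alone exclude interfacial water at high humidity. The water-soluble fraction keeps liquid-like water away from that contact, most plausibly by holding it in the bulk glue and keeping the proteins pliable enough to cover the surface. The experiment would not identify which small compound is responsible or measure adhesion itself.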